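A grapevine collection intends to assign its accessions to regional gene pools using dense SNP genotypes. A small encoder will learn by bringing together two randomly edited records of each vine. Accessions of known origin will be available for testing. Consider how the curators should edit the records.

1. Masking is the obvious edit, but can train poorly. How poorly?

For dog clades, even heavy masking leaves about fourfold the held-out error of allele flipping.

2. What should the curators try first?

They should mainly flip, randomly changing homozygotes to heterozygotes and heterozygotes to either homozygote equally, with supplementary masking.

3. Will that win in grapevines?

That isn't established. They should score masking, flipping and both on withheld vines across seeds, keeping flipping primary if it beats masking beyond seed variation, and otherwise choosing their best performer.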